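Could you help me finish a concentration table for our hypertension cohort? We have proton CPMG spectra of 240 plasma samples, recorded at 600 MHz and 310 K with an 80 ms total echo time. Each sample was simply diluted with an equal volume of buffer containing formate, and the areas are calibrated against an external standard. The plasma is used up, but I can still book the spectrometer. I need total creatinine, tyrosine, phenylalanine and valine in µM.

Your areas will read low, by up to a third for phenylalanine, because CPMG filters out protein-bound signal. Fortunately, fast-exchange binding also widens the remaining peaks, so your existing spectra record the loss.

1. Calculate visible concentrations, including the twofold dilution.
2. Run well-shimmed, protein-free standards of all four metabolites plus formate, in your buffer at 310 K with identical apodization.
3. Fit the full width at half maximum of one resolved line per compound in every spectrum, deconvolving multiplets.
4. For each sample, calculate Shim = sample formate width − standard formate width. Formate does not bind protein.
5. Calculate Broadening = sample metabolite width − Shim − standard metabolite width, in Hz.
6. Calculate Total = Visible × (0.567 × Broadening + 0.9984), with no further T₂ correction.

Your settings match these coefficients, but they come from one spectrometer, so check them on certified reference plasma, looking for agreement within about 10%. Label the table as linewidth-corrected estimates, and note that valine may remain low because it stays flexible when bound.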